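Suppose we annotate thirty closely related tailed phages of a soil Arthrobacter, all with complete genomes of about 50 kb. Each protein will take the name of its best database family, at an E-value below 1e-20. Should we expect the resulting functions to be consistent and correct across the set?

All thirty answers will come from one source. Consulting a reference repeatedly reproduces its mistakes, and a strict threshold only makes you surer of which entry you have matched. Expect consistency, then, but any misnamed family will be wrong throughout your set. Whether you have one needs checking.

It probably happens with phrog_800, called "terminase small subunit" in the September 2021 PHROG release. Kuttervirus genomes already have the usual terminase pair far away, and this gene sits among nucleotide metabolism genes, encoding a protein that matches deoxynucleoside kinase structures.

Look for that combination in your phages. Flag duplicated single roles, search named as well as unnamed proteins against pdb70, and read each suspect's neighbours. When broad structural matches and context agree on another job, replace the label regardless of its E-value, and confirm that another gene fills any essential role you remove.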